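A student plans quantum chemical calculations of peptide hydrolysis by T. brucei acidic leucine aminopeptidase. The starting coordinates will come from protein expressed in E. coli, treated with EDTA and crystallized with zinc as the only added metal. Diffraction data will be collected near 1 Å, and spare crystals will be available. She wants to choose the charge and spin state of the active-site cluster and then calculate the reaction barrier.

**1. Can she set up a two-zinc cluster from the recipe and anomalous peaks?**

She cannot safely do so. Prepared this way, the enzyme can hold what is most likely manganese at both sites, and both elements give peaks. Zinc(II) has no unpaired electrons, whereas high-spin manganese(II) has five, so a mistaken identity changes the whole calculation.

**2. What should she measure first?**

She should record X-ray fluorescence from a crystal and a blank loop, exciting at 0.98 Å. Zinc alone, above the blank, supports zinc at strong peaks with suitable geometry. Otherwise, she should compare anomalous maps from one crystal at 0.98 and 1.305 Å, with Friedel mates separate, refined phases and equal resolution cutoffs. At the longer wavelength, zinc shrinks to about a fifth and manganese increases by about half. Several other metals also increase, so fluorescence must name the element.

**3. What if both measurements support manganese?**

They would establish neither its source nor the physiological cofactor. She should build a manganese cluster and report the barrier as that of the manganese-bound form.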